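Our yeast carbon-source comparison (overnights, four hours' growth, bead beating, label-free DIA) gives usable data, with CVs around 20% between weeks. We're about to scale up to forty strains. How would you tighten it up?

I'd put most of the effort into culture consistency and batch design. A 20% CV between weeks is workable, but with forty strains you need to stop week effects from looking like strain effects.

First, locate the variation by comparing four injections of one digest, four preparations from one culture and four independent cultures. As rough targets, median protein CVs should be under 10% for injections and under 15% for preparations. Rerunning stored digests from different weeks together also helps: if the differences vanish, the instrument was responsible.

My main suspect is the four-hour growth, since cells may still be recovering from stationary phase or adapting to the carbon source, and strains will differ in lag. Unless that transition is your subject, preculture in the test medium, keep cells exponential for at least five doublings, and harvest at a fixed OD600, around 0.6. Get growth curves beforehand so you can stagger inoculations. Use one medium lot, fill flasks to a fifth at most, and pellet and freeze on a fixed schedule.

Next comes lysis. Fix the cell amount, bead volume and cycles, starting with six 30-second bursts with cooling between, and check breakage microscopically in several strains. Digest equal amounts, say 25 µg, by plate-based SP3 or S-Trap with one trypsin lot at 1:50.

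Grow three or four biological replicates in separate weeks. Keep each strain's carbon sources together, randomise strains across batches, and include a reference strain in every batch. Randomise injection order too, with a pooled digest every ten runs. Make enough pool now for the entire study and freeze it in aliquots.

Process everything together with fixed software settings, and include batch in the statistical model. If the strains are genetically diverse, exclude peptides with sequence variants, which can mimic abundance changes. Before committing, pilot four strains over two weeks, including your slowest grower.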